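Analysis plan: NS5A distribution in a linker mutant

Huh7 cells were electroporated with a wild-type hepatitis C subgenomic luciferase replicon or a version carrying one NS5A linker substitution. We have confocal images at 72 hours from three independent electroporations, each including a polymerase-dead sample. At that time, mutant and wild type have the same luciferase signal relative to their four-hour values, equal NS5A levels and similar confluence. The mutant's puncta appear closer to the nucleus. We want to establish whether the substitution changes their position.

The staining pattern of a replicon protein can depend on how much replication is taking place. When a mutant replicates poorly, it therefore needs to be imaged beside unrelated mutants with equally reduced replication and protein. Here, normalized luciferase and NS5A levels equal those of wild type at the imaging time. There is no deficit to match, so we will compare the mutant directly with wild type.

We will set the background threshold from the polymerase-dead sample and select positive cells at random from coded images. For each punctum, we will measure the shortest distance to the nuclear outline. Each cell will contribute a median distance and, as a separate readout, a punctum count. We will average these within each electroporation and compare genotypes across the independent experiments.

A consistently shorter distance will be reported as altered localization caused by the substitution. Since localization findings are mixed between laboratories, we will check that the shift appears in each repeat and limit the claim to this replicon and cell line.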